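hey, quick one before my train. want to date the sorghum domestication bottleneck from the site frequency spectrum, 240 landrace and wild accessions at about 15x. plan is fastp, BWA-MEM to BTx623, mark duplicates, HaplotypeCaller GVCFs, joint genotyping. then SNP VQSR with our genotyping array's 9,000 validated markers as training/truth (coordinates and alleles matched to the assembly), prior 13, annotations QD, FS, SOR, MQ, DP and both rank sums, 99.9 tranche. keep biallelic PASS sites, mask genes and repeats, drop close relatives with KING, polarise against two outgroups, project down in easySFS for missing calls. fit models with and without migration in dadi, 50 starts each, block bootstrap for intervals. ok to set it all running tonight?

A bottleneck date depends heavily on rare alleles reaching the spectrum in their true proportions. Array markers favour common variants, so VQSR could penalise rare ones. At 15x with a lenient tranche, that loss should be limited, but false variants could get in. What will the model be shown as examples of good calls? Array validation establishes that a polymorphism exists, and matching coordinates puts it in the right place. Neither shows that these short reads measure it well. VQSR learns from this callset's annotations at those positions, so a real marker with ambiguous mapping or strand bias teaches it that such features are acceptable.

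The tranche compounds this. Retaining 99.9% of at most 9,000 truth sites allows only about nine to fail. If even a hundred are badly called, the cutoff must drop far enough to keep most of them, admitting similar artefacts across the genome. Rare errors would inflate the low-frequency bins and collapsed paralogues the middle ones, and dadi could read either as demography. Masking repeats afterwards removes only some, while bootstrapping reproduces the bias. The number of poor markers here is unknown, but removing them is cheap.

Run through joint genotyping tonight, with two changes afterwards. Before VQSR, extract the markers from the raw calls, drop those with QD < 2, FS > 60, MQ < 40 or SOR > 3, and use only the survivors as both training and truth for recalibrating the raw callset. Then, because sorghum mostly selfs and its two allele copies are not independent, draw one allele per accession for the spectrum.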